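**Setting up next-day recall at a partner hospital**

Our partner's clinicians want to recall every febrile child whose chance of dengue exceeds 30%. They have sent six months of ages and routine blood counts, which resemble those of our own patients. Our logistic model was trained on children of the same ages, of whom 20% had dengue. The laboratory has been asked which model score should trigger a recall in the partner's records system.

1. Establish the partner's prevalence π from confirmed diagnoses, because the trigger depends directly on it. Use current, representative laboratory records or test consecutive eligible children, including low scorers. Roughly 100 results give ±10 percentage points, and quadrupling the sample halves that margin.

2. Treat figures derived from blood counts alone as provisional. Mean predictions are drawn towards our 20%. Expectation-maximisation can do worse, since it counts differences in analysers or other fevers as changes in dengue. Similar-looking counts do not exclude this, and bootstrapping will not reveal it.

3. Calculate the trigger score s from logit(s) = logit(0.30) − logit(π) + logit(0.20), with logit(x) = ln[x/(1 − x)]. This finds the score corresponding to a local risk of 30%. Repeat at both confidence limits of π to see how many recalls change.

4. Plot adjusted risks against diagnoses in separate confirmed children, because even the correct prevalence can leave miscalibration. If necessary, refit the intercept and slope on the logit of the score, then derive the trigger again.

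5. Review local sensitivity and specificity with the clinicians, and remeasure π seasonally so that the trigger stays current.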